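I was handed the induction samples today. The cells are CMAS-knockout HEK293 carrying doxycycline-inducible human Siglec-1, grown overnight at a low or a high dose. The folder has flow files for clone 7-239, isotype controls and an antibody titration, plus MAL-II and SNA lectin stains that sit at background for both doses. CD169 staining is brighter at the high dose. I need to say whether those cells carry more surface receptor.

Clone 7-239 can mislead when a cell's own sialic acids mask Siglec-1, because losing them raises staining without adding receptor. That would call for 7D2 as the abundance reference. These cells lack CMAS, however, so they cannot make the activated donor for sialylation, and the lectins agree at both doses. There is no such masking here to change.

I will subtract background and compare the 7-239 medians as usual, using the titrated antibody concentration. I can report the brighter staining as more surface Siglec-1.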